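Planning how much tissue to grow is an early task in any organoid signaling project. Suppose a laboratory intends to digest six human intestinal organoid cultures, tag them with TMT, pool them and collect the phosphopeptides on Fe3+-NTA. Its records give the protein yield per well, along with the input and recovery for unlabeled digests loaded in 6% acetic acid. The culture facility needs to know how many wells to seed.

The well count depends on recovery after labeling. Borrowing the recorded value risks growing too little, because tagged phosphopeptides can escape both Fe3+-NTA and TiO2 in buffers developed for untagged samples.

Replace the 6% acid with 0.5% acetic acid (about pH 3) for Fe3+-NTA loading. No universal recovery figure exists, so spike matched pilot aliquots with TMT-labeled phosphopeptide standards, one before enrichment and one after. The before-to-after signal ratio gives labeled recovery. Required digest equals usual input × unlabeled recovery ÷ labeled recovery. Divide this by the yield per well and round up.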